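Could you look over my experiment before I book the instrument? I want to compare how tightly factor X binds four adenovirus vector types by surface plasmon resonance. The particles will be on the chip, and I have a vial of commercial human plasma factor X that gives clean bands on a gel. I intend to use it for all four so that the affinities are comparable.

Thawing and diluting one shared vial seems fair, but plasma factor X can contain active factor Xa, which disturbs measurements on only some adenovirus types. Gels can miss it.

Treat the stock for all four vectors with the irreversible inhibitor GGACK at 125 µM for 30 minutes on ice. Dialyze at 4°C into your calcium-containing assay buffer, then remeasure the concentration and confirm inactivation with a chromogenic Xa substrate.

This rests on practical observation, so the error's size and direction are unknown. To check, compare inhibited and mock-treated protein on fresh surfaces.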